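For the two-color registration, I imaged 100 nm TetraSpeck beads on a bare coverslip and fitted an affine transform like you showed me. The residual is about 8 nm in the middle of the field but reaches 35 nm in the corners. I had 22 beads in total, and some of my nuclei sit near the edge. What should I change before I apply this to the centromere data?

Collect many more bead positions, then try a second-order polynomial. A good center with poor corners usually means field distortion that an affine transform can't describe, too few beads near the edges, or both. With only 22 beads, a more flexible fit could just follow the noise.

You can use the same slide. Step the stage through 20 to 30 positions, refocusing as needed, and pool several hundred pairs that reach into every corner. Use the same objective, filters and camera region as for the centromeres. Reject doublets and saturated beads, and aim for enough photons to localize each to 2 or 3 nm. If the channels are sequential, alternate them quickly so that drift stays out of the fit.

Fit on about 80% of the beads and plot the residual vectors for the rest. A smooth pattern growing outward indicates distortion, so move to third order or a local weighted mean if second order leaves some behind. Large, randomly directed errors suggest dim or defocused corner beads, which need better exposure or focus. Held-out errors around 10 nm across the field are a realistic target. Apply the transform to the localization coordinates before rendering.

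Beads on glass also miss the chromatic shift that develops a few microns into a cell. Check this by labeling one centromere protein, such as CENP-A, in both colors and imaging at your usual depth and in your usual buffer. The mean offset vector should be near zero, and any consistent remainder can be subtracted.

If the centromere data are already recorded, a new calibration is usable provided the optics haven't moved, which you can test by applying it to your original 22 beads. If the corners stay poor, keep only centromeres in the region where the error is below about a third of the separation you want to measure. In future, center each nucleus and take a bead set every session.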